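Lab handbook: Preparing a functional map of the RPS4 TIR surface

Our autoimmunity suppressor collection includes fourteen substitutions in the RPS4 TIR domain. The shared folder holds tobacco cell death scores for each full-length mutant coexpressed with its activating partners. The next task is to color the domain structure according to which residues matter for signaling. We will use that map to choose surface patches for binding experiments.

1. Hold off on coloring, because overexpressed receptor pairs can conceal damage and make important residues look dispensable.
2. Express each substitution in RPS4(1–250)-GFP alone in tobacco, because this autoactive fragment can expose those defects. Score around day three against same-leaf wild-type fragment and GFP controls.
3. Immunoblot fragments and full-length proteins before collapse, since low abundance mimics defective signaling.
4. Color normally accumulating variants that reproducibly weaken death in either assay.
5. Shade fragment-only defects differently until crosses confirm them, because their importance in plants is less certain.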